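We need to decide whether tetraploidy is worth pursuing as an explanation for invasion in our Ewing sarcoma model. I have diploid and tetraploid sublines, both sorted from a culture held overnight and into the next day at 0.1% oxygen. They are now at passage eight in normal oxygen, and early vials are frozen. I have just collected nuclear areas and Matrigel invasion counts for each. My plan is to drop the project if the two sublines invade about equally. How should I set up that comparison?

First establish whether you still have a diploid subline. Severely hypoxic cells sorted as diploid can develop tetraploid-sized nuclei over subsequent passages, while unexposed diploids keep their size. Equal invasion might therefore reflect two altered populations, and you could abandon the project for the wrong reason.

1. Prepare never-hypoxic diploid and tetraploid fractions, and match passages across all four groups.
2. At the assay passage, score nuclei as log2(area / median area of never-hypoxic diploids). Doubled volume at constant shape corresponds to about 0.67. Look for a shift in both exposed sublines.
3. Confirm each group's ploidy by chromosome counts or DNA cytometry. The evidence for drift rests on nuclear size in one line, and similar size does not establish similar karyotype or behavior.
4. Thaw the early vials, verify ploidy, and promptly repeat imaging and invasion alongside equally early controls. Review the original sort purity too.
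5. Across independent sorts, compare verified tetraploids with verified diploids within each exposure, then compare exposed with unexposed cells within each ploidy.

Base your decision on those comparisons, keeping early and late passages separate.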